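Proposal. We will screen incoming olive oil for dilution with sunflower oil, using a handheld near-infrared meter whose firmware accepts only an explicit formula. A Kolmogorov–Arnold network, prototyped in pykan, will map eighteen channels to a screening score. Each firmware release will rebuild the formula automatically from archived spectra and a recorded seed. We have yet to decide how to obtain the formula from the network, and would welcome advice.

Review. Automatic rebuilding presumes that the same ingredients always give the same product. This is doubtful wherever software commits to one of several similar approximations and then optimises around it, since an imperceptible change in arithmetic can alter the commitment.

The default pykan route does this on every edge when it exchanges B-splines for elementary functions. Its results can range from faithful to unusable across identical runs, with amplified round-off the probable cause. A release could therefore pass a six-decimal check on the network's score while carrying a formula that clears diluted oil or rejects good deliveries. How often that would happen with your spectra is unknown.

A recorded seed does not specify a converted formula, so I recommend training a network that needs no conversion. Compare Chebyshev, power and Gaussian radial edges by cross-validation, seeding before the weights are initialised. Map inputs to [−1, 1] with the training ranges, and have the meter clip and flag readings outside them.

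If those formulas prove too long for the firmware, convert splines offline. Use about ten seeds, with six identical runs of at least three, including the worst and the release candidate. Save every formula, and assess its validation accuracy and its R² against the parent network's output. Archive the chosen coefficients, and have each release load that file.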